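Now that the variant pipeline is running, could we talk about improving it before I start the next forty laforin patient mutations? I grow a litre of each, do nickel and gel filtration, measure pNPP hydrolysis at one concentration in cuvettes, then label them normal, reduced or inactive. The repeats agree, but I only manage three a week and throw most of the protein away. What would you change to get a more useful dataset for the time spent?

I'd shrink the preps and spend the time saved measuring stability and glucan activity. Laforin variants can hydrolyse pNPP normally yet fail on glycogen, so your current labels can miss the disease mechanism.

- Grow 25 to 50 mL cultures in batches of twelve, purify on nickel spin columns and desalt into buffer with fresh DTT. Include wild type in every batch and inactive C266S as background, and record soluble yield.
- Move pNPP into 96-well plates, measuring initial rates at about eight concentrations spanning Km to get kcat and Km.
- Measure phosphate release from glycogen or potato amylopectin with malachite green, using phosphate-free buffers and substrate-only blanks. If you add only one assay, choose this.
- Run thermal shifts with and without maltoheptaose, which report stability and glucan binding from a few micrograms per well.
- Report continuous values relative to wild type, with errors from two or three independent preps.

Pilot this on wild type and five variants you've already characterised. If the rankings agree, ten to twelve variants a week is realistic. Reserve litre preps and gel filtration for poor expressers, suspected aggregates and particularly interesting mutants.

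Freeze leftover protein in single-use aliquots. Variants that look normal throughout are your candidates for testing malin binding, localisation and abundance in cells.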